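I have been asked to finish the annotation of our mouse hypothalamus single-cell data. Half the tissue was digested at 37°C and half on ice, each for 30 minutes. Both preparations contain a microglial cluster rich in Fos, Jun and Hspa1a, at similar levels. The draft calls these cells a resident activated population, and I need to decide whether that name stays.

What catches my eye is that both sets of cells spent half an hour alive in protease. Ice slows transcription, but heat shock genes can still be induced, along with cold-specific ones. That evidence comes from zebrafish, so I must test our tissue. For now, the cluster's origin is unresolved.

I will repeat both digestions in replicate with 10 mM 4-thiouridine, in darkness, to mark new RNA. Unlabeled digests will reveal background conversions and any effect on expression. If feasible, I will also label intact mice for 30 minutes and homogenize the tissue immediately, to recognize naturally fast turnover, although injection can itself cause stress.

The cells go into 80% methanol, then 10 mM iodoacetamide overnight at room temperature, then DTT. After sequencing, I will count T-to-C conversions with base quality of at least 20, remove molecules carrying two or more, and recluster with unchanged settings, varying that cutoff.

If the cluster merges with other microglia and the intact control shows little labeling of its markers, we probably created it. Persistence proves less, because labeling is incomplete.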